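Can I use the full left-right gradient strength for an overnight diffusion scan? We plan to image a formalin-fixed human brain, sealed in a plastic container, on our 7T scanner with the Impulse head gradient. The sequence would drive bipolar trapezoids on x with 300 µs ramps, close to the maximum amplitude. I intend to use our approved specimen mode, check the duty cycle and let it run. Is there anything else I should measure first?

Best answer: Your plan is fine as it stands.

The extra measurement people sometimes need on this coil concerns living subjects. With a person inside the Impulse, the x axis stimulates nerves in the nose and forehead at much lower amplitudes than bench tests and simulations suggest. At your rise time, the threshold is roughly 40% below the bench value. For human scanning, you would therefore set the x limit from thresholds measured in the scanner, with head position confirmed on images and volunteers of the relevant ages.

Your sample, however, is fixed tissue. It has no working nerves to excite, so no stimulation threshold applies to it, whatever lies behind that discrepancy. There is also no reason to shift it footward, which would only cost you image quality.

Your constraints are the amplitude, slew rate and heating limits of the hardware. Center the container at isocenter, do the duty cycle check you had planned, and run the scan in specimen mode at the amplitude you need.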